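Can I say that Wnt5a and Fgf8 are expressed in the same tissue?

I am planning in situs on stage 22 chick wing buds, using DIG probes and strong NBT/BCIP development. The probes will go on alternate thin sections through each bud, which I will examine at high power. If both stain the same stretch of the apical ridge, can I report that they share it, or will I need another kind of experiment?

You can report it. Misleading overlap with Fgf8 appears when darkly stained whole buds are scanned and warped onto a common reference, which carries ridge signal into the mesenchyme. You are hybridising sections, so you see the epithelium and mesenchyme directly, and your evidence depends on no scan or warp. Wnt5a is also known to share the ridge with Fgf8.

Run your normal controls and photograph neighbouring sections with the base of the epithelium in view. Where both signals occupy the same part of the ridge, describe them as sharing that tissue.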